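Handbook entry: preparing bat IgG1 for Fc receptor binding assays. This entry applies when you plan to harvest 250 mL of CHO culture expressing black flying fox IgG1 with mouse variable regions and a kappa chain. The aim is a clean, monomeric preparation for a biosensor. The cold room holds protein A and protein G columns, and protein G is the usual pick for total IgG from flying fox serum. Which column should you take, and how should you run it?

1. Take protein A. Copying the serum procedure would exclude it needlessly, because this recombinant antibody purifies on both resins and binds antigen at least as well after protein A.
2. Clarify the harvest to prevent clogging, and load below capacity.
3. Retain the flow-through. The resins give similar quality, but their yields need not match, and this fraction lets you find and rescue missed antibody.
4. Wash with 25 mM Tris, 25 mM NaCl, pH 7.4, to clear unbound protein.
5. Measure the pH of the eluent, 100 mM sodium acetate, 150 mM NaCl, pH 3.0, as acetate has little buffering power there. Elute, then neutralise to protect the antibody.
6. Verify the product before it reaches the biosensor. Expect reducing-gel bands around 50 and 25 kDa and the size-exclusion position of human IgG1.
7. Recheck after any change of construct or host. For lambda chains, native bat variable regions or different cells, inspect the protein A flow-through before scaling up. For another subclass or species, measure recovery on both resins. Otherwise, stay with protein A.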